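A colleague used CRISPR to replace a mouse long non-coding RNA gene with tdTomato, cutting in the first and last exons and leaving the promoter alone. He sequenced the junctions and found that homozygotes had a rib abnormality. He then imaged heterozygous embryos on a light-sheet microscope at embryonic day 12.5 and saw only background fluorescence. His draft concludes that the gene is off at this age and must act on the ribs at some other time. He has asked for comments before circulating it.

The images show that no reporter was detected, which does not yet mean that the RNA is absent. Correct junctions establish where the cassette landed, and the ribs suggest that the edit disrupted a function. Neither shows that the allele makes fluorescent protein in the right cells.

Like lacZ, tdTomato depends on the edited locus to supply a usable transcript. At Hotair, a near-complete lacZ replacement from exon 1 causes the knockout phenotype but fails to report despite its promoter, while an allele starting in exon 2 is faithful. Loss of regulatory or splicing elements might explain this, although that is untested. The direct evidence concerns one locus, so his allele should be treated as unvalidated until he takes these steps.

1. He should map exactly what was removed, particularly from the first exon and intron, and confirm that tdTomato has its own start codon and Kozak consensus. Any published image he relies on should be traced to its allele.

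2. He should image about five heterozygotes near day 12.5 beside wild-type littermates and a proven tdTomato line, using identical preparation and settings. Absence of specific signal should be a recorded outcome. A dark positive control would point to sample handling or the microscope.

3. He should look for the endogenous RNA in stage-matched wild types by in situ hybridization. This matters most, because it tests his claim without relying on the reporter.

4. If the RNA is present, the control fluoresces and the heterozygotes stay dark, he should suspect the allele and withdraw the conclusion. If the RNA is also absent, his reading is supported, and he should try other ages or inducing conditions.

5. If he needs a new reporter, he should keep exon 1 and the first intron and replace from exon 2. The retained RNA might still function, so he should keep the full deletion as his null and compare the two phenotypes.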